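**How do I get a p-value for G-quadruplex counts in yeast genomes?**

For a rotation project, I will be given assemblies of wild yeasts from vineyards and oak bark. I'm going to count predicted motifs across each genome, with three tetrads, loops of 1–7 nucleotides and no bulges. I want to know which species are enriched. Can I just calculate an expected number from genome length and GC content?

**Best answer**

Get your expected numbers from shuffled sequence, and do it at two scales. The formula length × (GC/2)^12 gives too few motifs at low GC and too many at high GC. Even a proper genome-wide dinucleotide shuffle can show an excess that local composition accounts for. In oral bacteria, around four out of five genomes that pass that test no longer pass when composition is kept within 1-kb windows. This isn't established for eukaryotes, so treat it as something to check in your yeasts.

1. Randomize each entire contig, preserving dinucleotides. This is your genome-wide null.

2. Go back to the original, divide it into non-overlapping 1-kb windows, randomize each with the same tool, and rejoin them in order. This local null is the key addition, though the ideal window size is unsettled.

3. Generate 10–50 genomes of each kind to begin with, and search them with the settings used for the real assembly. The mean counts are your expectations. If one is almost zero, generate more and be wary of an impressive fold change.

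4. Calculate the Poisson probability of a count at least as large as yours, using each expectation as the mean. Adjust each set of p-values across genomes with Benjamini–Hochberg.

5. Look at how the expectation moves. Little movement and an unchanged verdict give you a conclusion at both scales. Little movement and a flipped verdict give you a borderline case. A clear rise toward the observed count means that the excess is scale-dependent.

6. If either test is positive, report separately the motifs whose sequence occurs more than once in that genome. Repeats can contribute to the total.

Avoid writing "explained by chance" when a call is lost. Each window includes the guanines of its own motifs, so the local null may swallow real signal. The comparison also can't separate diffuse G-rich background from repeats or motif clusters, and no count shows folding in cells.

Put both tests in your report. Claim no excess when both are negative, say that it is shared with the surrounding sequence when it vanishes locally, and report enrichment, leaving selection out of it, when both are positive.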